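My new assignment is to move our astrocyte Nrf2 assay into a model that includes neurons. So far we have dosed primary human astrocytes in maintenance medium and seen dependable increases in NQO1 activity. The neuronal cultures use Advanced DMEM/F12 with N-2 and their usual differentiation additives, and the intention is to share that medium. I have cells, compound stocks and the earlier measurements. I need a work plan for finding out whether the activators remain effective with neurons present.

Two things change here, the neurons and the medium, and the medium needs attention first. This base can lift astrocytic Nrf2 to an apparent ceiling without any neurons. Keap1-directed drugs would then give about 1-fold over vehicle, or slightly less, and I might wrongly blame the neurons. Matched controls would hide the rise, and replication would not undo it.

1. I will seed astrocytes alone at the intended co-culture density in maintenance medium, the neuronal medium and Neurobasal with B-27. Time in each medium will match the real experiment.

2. Each will receive vehicle or 10 nM CDDO-Me for about 30 hours. I will dilute the most active lysates to check that the NQO1 assay remains linear.

3. I will calculate B as test-medium vehicle divided by maintenance vehicle, and F as treated divided by vehicle within a medium. With a fixed ceiling, F should be roughly maintenance F divided by B. High B with F near 1 points to saturation.

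4. Because NQO1 has other regulators, I will check that Nrf2 siRNA removes the rise and non-targeting siRNA leaves it.

5. If the response is saturated, I will change the basal medium first. This is the decision that matters most. The responsible ingredient is unknown, and the rise does not require dibutyryl-cAMP or GDNF, so omitting additives one at a time would probably waste weeks.

6. I will take forward a medium with B near 1 and preserved F, confirm neuronal differentiation and drug induction in co-culture, and use that effect and variance to choose replicate numbers.

Neurobasal/B-27 is my first candidate, although its support covers only astrocytes alone, with 20 mM added KCl. Standard DMEM/F12 with N-2 is my reserve, with drug responsiveness still uncertain. The evidence overall is narrow, so our own cells, and any mRNA readout we add, need their own check.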